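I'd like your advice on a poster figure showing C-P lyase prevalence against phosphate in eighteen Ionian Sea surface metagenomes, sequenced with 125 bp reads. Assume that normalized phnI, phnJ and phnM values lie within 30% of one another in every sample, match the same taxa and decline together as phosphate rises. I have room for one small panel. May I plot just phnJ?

Yes. A phnJ plot becomes doubtful as a picture of the pathway when its required partners tell a different story, as in much of the surface ocean, where short reads give it roughly ten times the abundance of phnI. In the samples you describe, the three genes already match in amount, taxonomy and response to phosphate, so any one would convey the same result.

Put phosphate on the horizontal axis and normalized phnJ on the vertical, with one point per sample. Mention the partners' agreement in the caption, and use that panel.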